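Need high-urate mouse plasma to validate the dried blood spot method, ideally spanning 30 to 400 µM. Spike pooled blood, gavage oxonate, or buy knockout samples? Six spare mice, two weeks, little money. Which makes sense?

Spike pooled blood. It is cheap and covers the range in controlled steps, whereas oxonate gavage is unlikely to reach 400 µM and knockout samples will be slow and costly. You also need whole blood, since plasma spreads differently on the card.

1. Collect terminally under anesthesia from four mice into heparin, expecting 0.6 to 0.8 mL each. Avoid CO2, chill immediately and add about 100 µM allopurinol, after checking for assay interference, because mouse blood makes urate on standing.
2. Prepare fresh 10 mM urate (1.68 mg/mL) in about 30 mM NaOH.
3. Measure the pool's baseline, then spike to totals of about 60, 100, 200, 300 and 400 µM, with separately prepared QCs. Keep the added volume equal and below 5%.
4. Mix gently for 30 minutes, spot 10 to 15 µL, dry for at least three hours and freeze with desiccant.
5. Spin some of each level for paired plasma values, since urate distributes unevenly between cells and plasma, and record the hematocrit.

Unspiked blood provides your lowest level. If it exceeds 30 µM, use washed red cells in 4% albumin in saline at matched hematocrit.

Keep the last two mice for a repeat or, if you need incurred samples, bleed them an hour after 300 mg/kg intraperitoneal oxonate.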